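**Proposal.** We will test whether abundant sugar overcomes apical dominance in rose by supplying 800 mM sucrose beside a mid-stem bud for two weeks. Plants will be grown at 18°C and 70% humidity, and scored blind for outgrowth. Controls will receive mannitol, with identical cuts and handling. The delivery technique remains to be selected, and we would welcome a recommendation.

**Review.** Wounding is the criticism you will hear most, but identically cut controls answer it. My concern is with transporting so concentrated a solution. On any finely divided support, such a liquid is liable to lose solvent and form a crust, which withholds an unmeasured share of the dose.

A cotton wick, the obvious technique, would provide that support. Your supposedly abundant sugar could be scarce inside the stem, and you might wrongly report that apical dominance withstands a surplus.

Please specify rachis feeding, and retain the full 800 mM (274 g/L), since abundance is the hypothesis. In rose, wicks guarded against drying can still accumulate sugar crystals at 300 mM and over, most likely through evaporation. The methods should state that the leaf at the target node will be reduced to its two basal leaflets, and its freshly cut rachis placed immediately in a supported 1.5 mL tube, kept filled. Schedule a 0.5 cm recut after the first week, followed by immediate reimmersion.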